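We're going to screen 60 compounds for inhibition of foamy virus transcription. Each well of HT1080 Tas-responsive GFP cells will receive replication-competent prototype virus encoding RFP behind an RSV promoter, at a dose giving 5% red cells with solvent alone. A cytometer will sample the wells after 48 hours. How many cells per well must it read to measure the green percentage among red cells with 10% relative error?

Only about one cell in ten marked by this virus has activated the indicator at 48 hours. The near-complete overlap of a Tas-linked marker would therefore overpredict your yield roughly tenfold.

Let f be the chance that a cell is red, and p the chance that a red cell is green. Reading N cells gives n = Nf red cells and k = Nfp double positives, so N = k/(fp).

The estimate k/n is a binomial proportion with variance p(1 − p)/n. Taking the square root and dividing by p gives a relative error of sqrt((1 − p)/k). For 10% error, k should be about 100.

Insert pilot values, or default to p = 0.1. Solvent wells then require 100/(0.05 × 0.1) = 20,000 cells. A strong inhibitor, taken as p = 0.01, requires 200,000, or 600,000 if f also drops threefold.

Since a compound can lower either factor, neither alone captures its effect. Read at least 20,000 cells per well, score both RFP titer and p, and remeasure hits in cultures sized from their own f and p.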